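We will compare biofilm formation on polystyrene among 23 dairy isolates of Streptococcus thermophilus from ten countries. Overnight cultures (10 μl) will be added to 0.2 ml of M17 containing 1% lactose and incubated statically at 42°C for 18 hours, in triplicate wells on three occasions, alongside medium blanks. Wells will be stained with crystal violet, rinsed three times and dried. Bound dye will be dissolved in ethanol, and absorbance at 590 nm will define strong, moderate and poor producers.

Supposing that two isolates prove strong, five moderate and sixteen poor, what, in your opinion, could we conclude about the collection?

Crystal violet stains the cells and matrix that remain after rinsing, so absorbance measures attached biomass. Slow growth could lower that value if an isolate were still sparse at staining. Here, however, the inoculum is diluted only about twentyfold and needs four or five doublings to regain its overnight density. Lactose M17 at 42°C suits this species, and even an isolate doubling every two hours, several times slower than usual, would finish well within 18 hours. Modest differences in final yield might move a borderline isolate between classes, but are unlikely to account for sixteen poor producers.

I would therefore conclude that biofilm formation varies among these isolates and that most form little under the conditions tested: 16 of 23 (70%) are poor producers, five (22%) moderate and two (9%) strong. The blanks and three independent runs are adequate to support that classification. The conclusion applies to static culture on polystyrene, and the two strong producers are the natural choices for studying the basis of attachment.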